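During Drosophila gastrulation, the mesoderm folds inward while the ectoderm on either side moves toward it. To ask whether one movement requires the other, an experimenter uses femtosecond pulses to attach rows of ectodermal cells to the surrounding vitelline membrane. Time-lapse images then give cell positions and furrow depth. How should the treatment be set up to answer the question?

Cells stay still under tension because they are bonded to something stationary. The laser presumably fuses material near its focus, so that focus must include both epithelium and membrane. Therefore, aim at their interface, following its curvature, for attachment throughout invagination. Aiming 2–5 μm into the cytoplasm gives a weaker bond that resists, detaches and lets movement resume. Since lateral cells initially barely move, both bonds look alike early on. Holding times have not been calibrated, so track every row through invagination and count it as fixed only until it moves.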